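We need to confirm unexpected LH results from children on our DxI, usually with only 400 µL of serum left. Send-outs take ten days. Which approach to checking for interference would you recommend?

I would have untreated serum tested on another manufacturer's system, at a nearby hospital if possible, otherwise as a send-out. This catches more kinds of interference than blocking. Allow for the usual bias between the methods.

Heterophile blocking tubes can themselves raise DxI LH. Most sera barely change, but a substantial minority double or jump far higher. The cause is unproven, but the blocker's mouse antibodies probably react with the goat anti-mouse antibodies on the assay's particles.

Meanwhile, check age, FSH, sex steroids and recent GnRH agonist treatment, because minipuberty or a stimulated sample can explain a real rise. Twofold and fourfold dilutions are useful when LH is clearly raised, but soon take a low LH below the measurable range.

If you want a same-day blocking test, ask Beckman about a suitable liquid blocker, since tubes typically expect 500 µL. Establish your limits first on about 20 unaffected sera at similar concentrations, watching for individual jumps. With spare serum, prepare two portions of about 180 µL, adding blocker at the supplier's recommended concentration to one and an equal volume of diluent to the other. Check first that this covers dead volume plus assay volume. Incubate capped, usually for an hour at room temperature, then run them together in low-volume cups.

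A change beyond roughly 20 to 30% is a reasonable starting flag, but use absolute differences near the quantitation limit. A fall into agreement with the other system suggests real interference. Never report a rise as corrected LH. Neither a rise nor an unchanged result excludes interference, since blockers can miss macro-LH and interference involving the alkaline phosphatase label. For unresolved cases, send out a fresh draw.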